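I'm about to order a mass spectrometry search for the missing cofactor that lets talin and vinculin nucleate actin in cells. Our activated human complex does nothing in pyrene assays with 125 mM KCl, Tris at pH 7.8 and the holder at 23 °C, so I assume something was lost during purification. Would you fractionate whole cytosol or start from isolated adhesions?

Postpone the search and rerun the complex at 37 °C, pH 7.0 and 100 mM KCl, adjusting the pH after warming. Cellular salt alone can erase nucleation by screening binding, while warmer, neutral conditions allow it without another protein. Compare maximum slopes with actin alone in each buffer, and include an activity control at 25 mM KCl, pH 7.8 and 20 °C. If both fail, check the preparation and activation. If the warm run works, test 125 mM KCl, where activity remains uncertain, and then profilin before deciding anything is missing.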